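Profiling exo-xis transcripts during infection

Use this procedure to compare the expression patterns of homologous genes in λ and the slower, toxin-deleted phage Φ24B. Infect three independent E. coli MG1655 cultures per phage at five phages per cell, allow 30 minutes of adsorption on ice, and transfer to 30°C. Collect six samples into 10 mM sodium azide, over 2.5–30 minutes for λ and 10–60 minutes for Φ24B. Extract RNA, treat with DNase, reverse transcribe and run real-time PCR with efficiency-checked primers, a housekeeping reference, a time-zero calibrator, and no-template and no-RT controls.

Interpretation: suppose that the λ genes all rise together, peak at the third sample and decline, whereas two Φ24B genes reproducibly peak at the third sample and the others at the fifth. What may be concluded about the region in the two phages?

The homologous regions have different temporal expression patterns under these conditions. The λ transcripts behave as one coordinated group, whereas those of Φ24B fall into an earlier and a later group.

The comparison rests on the order of peaks within each infection. All genes of a phage are measured in the same RNA samples, so differences in adsorption, synchrony or reference level are shared and cannot readily separate two genes from their neighbours. Could faster development merely hide the same split in λ? With roughly even sampling, the Φ24B peaks lie about 20 minutes apart. In an infection running about twice as fast, the gap would be around 10 minutes, which λ samples taken every five or six minutes would resolve.

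Report peak times in minutes, since the third sample falls at a different time for each phage. Real-time PCR measures transcript abundance, so the split could arise from an additional promoter, regulated termination or unequal RNA stability, and the profiles do not choose among these.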